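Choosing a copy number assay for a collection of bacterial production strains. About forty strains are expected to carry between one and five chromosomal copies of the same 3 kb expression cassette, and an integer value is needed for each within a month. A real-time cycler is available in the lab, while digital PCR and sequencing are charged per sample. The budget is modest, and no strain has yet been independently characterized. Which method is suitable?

Use qPCR for all forty strains, and pay for digital PCR on a few calibrators and the ambiguous cases. qPCR separates one, two and three copies well, but four and five differ by only 0.32 cycles, so the higher calls often need confirmation.

Design an 80 to 150 bp assay within the cassette and another for a single-copy chromosomal gene. SYBR Green is adequate. Replication inflates the apparent copy number of genes near the origin, in digital PCR too, and can do so even in slow growers. Ideally, choose a reference within about 10 kb of the insertion, outside the homology arms, or at a similar distance from the origin if there are several sites. Extract DNA from fully stationary cultures, which usually reduces the bias but may not remove it. If the sites are scattered or unknown, gauge it by comparing a gene near the origin with one near the terminus in a few extracts. Check each assay on a five-point dilution series, aiming for 95 to 105% efficiency and a single melt peak.

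In the first two weeks, validate the assays and screen every strain in triplicate from two independent cultures, using about 1 ng of DNA per reaction. Include no-template controls and the parent, if available. A linearized plasmid carrying one copy of each amplicon makes a useful 1:1 standard, but the initial screen can rank the strains without it.

Next, send three or four strains spanning the range for digital PCR. Digest their DNA with an enzyme that cuts between cassette copies but outside the amplicons, since tandem copies otherwise share a partition and are undercounted. Use these strains to calibrate your efficiency-corrected qPCR ratios, and include them on every subsequent plate. Do not assume that the lowest strain has one copy.

Accept an integer when both cultures fall within about 0.3 copies of it. Send the remainder, along with any important four or five copy strains, for digital PCR in week three, leaving the last week for repeats. Once replication bias is excluded, a persistently fractional value suggests a mixed culture, so restreak it and test single colonies.

If most strains have four or five copies, digital PCR on the whole set may cost less than repeated qPCR. Long-read sequencing is better when you also need insertion sites or cassette integrity.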